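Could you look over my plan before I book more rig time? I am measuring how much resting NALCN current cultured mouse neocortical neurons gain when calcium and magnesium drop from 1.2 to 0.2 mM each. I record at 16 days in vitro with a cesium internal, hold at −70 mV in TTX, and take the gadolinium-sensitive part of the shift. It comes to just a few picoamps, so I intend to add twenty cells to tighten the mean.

All your measurements come from −70 mV, where two responses can nearly cancel. In neocortical neurons, lowering divalents can recruit a voltage-dependent outward current alongside inward NALCN current, and gadolinium blocks both. Twenty more cells could simply tighten a mean that is up to about threefold too small. The outward current is unidentified and was inferred in a single preparation, so test whether it is present despite your cesium.

1. Keep 1 µM TTX in every bath, since low divalents move sodium channel window current toward rest.
2. From −70 mV, deliver 50 ms steps from −100 to −50 mV, spaced by 10 mV, with leak subtraction off. Average the last 5 ms.
3. Collect this family in normal and low divalents, then in both with 10 µM Gd³⁺.
4. For each cell, compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Look for reversal well below 0 mV, or outward current that rises and fades at −60 to −50 mV. Either signals contamination. If D is instead linear and heads to zero near 0 mV, your original measurement is adequate.
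6. Otherwise, use −100 mV, where contamination appears minimal. Confirm that D(V)/V plateaus there. If it does not, try more negative steps and regard the answer as unresolved.
7. Scale by driving force, taking reversal as 0 mV. The gain at −70 mV is 0.7 × D(−100). Report it beside the measured D(−70).

Present this as a rough estimate that could err either way. Scaling assumes ohmic behavior, yet NALCN expressed in cell lines can lose conductance with hyperpolarization, potentially leaving your figure nearly threefold low. A more negative anchor could worsen that. Inward current that decays during the steps is a warning, although flat traces do not prove constant conductance. Conversely, gadolinium may block other inward currents, so firm attribution needs knockdown or knockout.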